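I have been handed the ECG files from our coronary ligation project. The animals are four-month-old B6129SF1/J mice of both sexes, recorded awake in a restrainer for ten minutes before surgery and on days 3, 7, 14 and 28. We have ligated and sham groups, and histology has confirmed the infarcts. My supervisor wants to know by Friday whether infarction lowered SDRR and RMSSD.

Before I start, did these readouts have room to fall? That would worry me with C57BL/6 mice. Restraint leaves their heartbeat so fast and regular that even a large infarct barely lowers either measure. I would then be proposing a new cohort of C57BL/6 × 129 F1 hybrids, and allowing for about half to die after infarction. Those start three to four times higher and can drop by roughly 60–80%.

But B6129SF1/J is that very cross, so the strain gives me no reason to change anything. The ordinary analysis will do.

I will check beat detection blind to group and exclude artefacts and ectopic beats. SDRR is the standard deviation of the RR intervals, and RMSSD is the root mean square of their successive differences. I will compare ligated with sham mice over time, treating mouse as a random effect, and report confidence intervals.

Findings differ between laboratories, so I won't presume the size of our effect. Plotting the preoperative values alongside will let me check where our own animals started.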